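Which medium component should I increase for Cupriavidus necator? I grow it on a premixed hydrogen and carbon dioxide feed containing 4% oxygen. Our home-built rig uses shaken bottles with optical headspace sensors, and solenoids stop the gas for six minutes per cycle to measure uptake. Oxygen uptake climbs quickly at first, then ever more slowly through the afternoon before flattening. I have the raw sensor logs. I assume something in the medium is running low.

**Best answer:** Possibly none. With 4% oxygen, expect a shoulder lasting hours even in sufficient medium. The sharp corner people associate with oxygen limitation comes from experience with air.

Transfer equals kLa × (C* − C), the transfer coefficient times the gap between saturated and actual dissolved oxygen. C* tracks your headspace, which loses about five times the share of its oxygen that air would. Supply therefore weakens as demand rises.

Look in your logs for dips during closures and downward drift across cycles. The fractional dip should be about uptake per litre × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Even small dips can accompany rounding.

Next, run three filling volumes. Earlier slowing and lower plateaus in fuller bottles indicate gas transfer limitation. Check hydrogen uptake against its own capacity too. Separately, increase the nitrogen source and see whether the bend moves.

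Fit growth only where ln(uptake) is linear in time. Depletion is not a proven cause of rounding, and cellular oxygen affinity may contribute, so do run those controls.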